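Fused to the purification tag GST, the enzyme VRK1 puts phosphate on a histone protein. Cutting off the tag removes that signal, while activity on its established substrate stays normal. The cause is unresolved.

A kinesin motor towing long DNA can appear to stay on its track longer, despite negligible drag. Probably the cargo slows its escape after detachment, allowing unseen reattachment.

The mechanisms need not match, but each attachment passes an obvious check while changing the behaviour being measured.

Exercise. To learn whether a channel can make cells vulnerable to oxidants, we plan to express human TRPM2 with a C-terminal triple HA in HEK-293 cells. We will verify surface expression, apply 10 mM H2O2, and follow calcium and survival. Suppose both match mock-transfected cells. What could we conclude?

Solution. Here too a fusion represents the native protein, and an addition can alter one property while sparing another. HA corresponds to the GST or DNA, and surface expression is the reassuring check. Those attachments increase a signal, but this one happens to suppress it, so we could wrongly clear TRPM2 of harming cells.

Triple HA almost eliminates human TRPM2's peroxide response and greatly weakens its ADP-ribose currents, probably by disturbing the neighbouring gating domain. Keep just one HA copy, followed directly by a stop codon, which largely restores function. Check its calcium response against untagged and mock cells, and then repeat the survival experiment.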